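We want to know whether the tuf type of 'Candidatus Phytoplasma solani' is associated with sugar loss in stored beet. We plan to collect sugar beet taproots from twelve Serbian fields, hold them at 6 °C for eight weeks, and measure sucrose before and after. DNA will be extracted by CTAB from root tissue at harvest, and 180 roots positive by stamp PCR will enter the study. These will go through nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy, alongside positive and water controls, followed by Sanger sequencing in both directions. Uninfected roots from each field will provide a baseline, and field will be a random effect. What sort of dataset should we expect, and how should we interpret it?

The size of your dataset depends on whether a root that amplifies for stamp will also amplify for tuf. These are different targets with different primers, so one does not guarantee the other. The scale of the gap cannot be reasoned out and has been measured in beet, though only in limited experiments: these tuf primers can miss approaching half of infected roots. The cause is unsettled, and your rate may differ.

Order a second primer system now, and type a few roots from each field first to see the failure rate. Take every absent or faint product back to the original extract, amplify with fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1, and sequence it. This tends to recover most failures. Keep the remainder as infected but untyped, and report how many roots each system typed.

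Expect unequal groups, possibly with one type dominant. Read a consistent difference in sucrose loss within fields as an association with that lineage, and leave the question open if types rarely share a field.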